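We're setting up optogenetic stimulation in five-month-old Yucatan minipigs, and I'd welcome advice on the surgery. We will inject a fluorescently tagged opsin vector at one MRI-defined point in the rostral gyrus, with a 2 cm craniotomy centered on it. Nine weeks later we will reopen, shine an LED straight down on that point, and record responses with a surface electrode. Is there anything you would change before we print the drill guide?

Shift the guide laterally so that your target falls in the medial half of the craniotomy. Your LED and electrode need exposed cortex just as a microscope does. Over nine weeks the growing skull remodels relative to the brain, covering the lateral part of the original field while the medial part stays open. A centered target may or may not remain accessible, and a shaded one could pass for a weak opsin.

Leave room for your hardware and keep away from the sagittal sinus and its veins. Inject through a clear silicone disk tucked under the dura and glued to it, and photograph the vessels around the injection. Fit a separate polypropylene ring in the hole and close the scalp.

When you return, find the fluorescent tag before stimulating. If it is absent, trace the photographed vessels to the lateral edge, remove bone there, resecure the disk and look again.

This advice comes from limited observation, and the size of the shift is unknown. Measure from target to rim at both operations in your first pig, then adjust the guide.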